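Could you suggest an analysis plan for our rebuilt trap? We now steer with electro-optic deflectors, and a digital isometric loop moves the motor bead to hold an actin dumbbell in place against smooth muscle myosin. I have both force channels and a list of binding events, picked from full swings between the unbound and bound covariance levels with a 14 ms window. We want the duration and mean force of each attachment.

Before any filtering or measurement, combine consecutive events wherever the interval is below 28 ms, twice your window, and the motor bead stays loaded, never regaining its baseline force. Leave all other intervals alone, because a quick return to baseline indicates real release.

Isometric feedback can let covariance swing fully upward during continued binding. Accepting those swings as endings shortens durations and makes early pieces read too little force, since their "baselines" are taken under load. This behavior is known from cardiac myosin, so inspect force across the combined intervals to check it for your motor.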